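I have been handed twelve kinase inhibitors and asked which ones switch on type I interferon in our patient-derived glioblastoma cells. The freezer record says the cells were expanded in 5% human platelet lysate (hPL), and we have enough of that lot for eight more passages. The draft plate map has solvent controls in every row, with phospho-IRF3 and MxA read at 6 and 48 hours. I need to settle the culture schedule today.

My solvent wells might not be resting, because hPL can itself trigger interferon signalling, including IRF3, IFN-β and MxA. That could bury real hits, and dropping to 2.5% would not remove it. Evidence is limited to one glioblastoma line, so I will measure ours. At first passage I will split cells between hPL and heparin-free 10% fetal bovine serum (FBS). Two or three passages later, I will compare untreated phospho-STAT1, IFN-β and MxA, using FBS as the reference. I will dose in FBS once its baseline stays low and both interferon and transfected poly(I:C) give clear responses.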